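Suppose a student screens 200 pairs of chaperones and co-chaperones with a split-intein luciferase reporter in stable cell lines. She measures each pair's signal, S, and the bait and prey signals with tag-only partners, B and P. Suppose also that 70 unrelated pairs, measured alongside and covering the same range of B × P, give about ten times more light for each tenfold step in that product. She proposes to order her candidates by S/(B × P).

**Question 1. Under what conditions does this ratio give a misleading order?**

It misleads when background fails to keep pace with B × P. That happens in transiently transfected HEK 293T cells, where a tenfold step in the product gives about a fivefold step in background. Division then marks down high-product pairs unfairly. The remedy there is to fit log S = α + β·log(B × P) to negatives and rank candidates by their height above that line.

**Question 2. Which detail decides whether her screen is affected?**

The behavior of her unrelated pairs decides it. Their signal rises tenfold for tenfold across the candidates' range, so β is about one. After division, a non-binder with bright controls has about the same value as a non-binder with dim ones.

**Question 3. Should she change her analysis?**

No. With β equal to one, the fitted score reduces to log[S/(B × P)] − α. Taking a logarithm and subtracting a constant cannot alter the order. She should go ahead and rank her 200 pairs by the ratio.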